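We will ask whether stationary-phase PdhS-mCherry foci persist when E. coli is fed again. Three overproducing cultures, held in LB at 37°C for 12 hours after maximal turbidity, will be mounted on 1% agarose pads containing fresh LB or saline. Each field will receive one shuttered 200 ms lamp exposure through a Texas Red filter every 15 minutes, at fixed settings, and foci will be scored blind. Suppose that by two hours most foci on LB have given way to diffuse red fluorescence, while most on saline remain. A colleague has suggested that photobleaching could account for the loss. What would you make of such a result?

Your colleague's idea can be checked against the light dose. Imaging from zero to two hours gives nine exposures, or 1.8 seconds in total. Under ordinary lamp illumination, mCherry takes roughly tens of seconds to minutes to lose half its signal, so I would expect a loss of a few percent, perhaps ten. Erasing bright foci would take far more. Bleaching also dims foci and cytoplasm together, so it would not turn a spot into a diffuse glow. The saline cells receive the same light, and although the medium can affect photostability, LB would have to accelerate bleaching enormously.

Growth is the larger competing effect. Allowing roughly 30 to 60 minutes of lag and 30 minutes per doubling on a warm pad, each cell could leave four to eight descendants. One intact focus would then appear in only a quarter to an eighth of them. That lowers the fraction of cells with foci, but it leaves the original foci visible, and your 15-minute frames let you follow them.

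Could new diffuse protein simply hide them? A focus occupying a few percent of the cell and holding much of its red protein is many times brighter than its surroundings. New mCherry needs tens of minutes to mature, longer if oxygen runs low under the coverslip, and growth dilutes it meanwhile. It is unlikely to swamp most foci within two hours.

I would read the result as real dispersal of the foci on refeeding, with persistence when nutrients are withheld. Photobleaching is much too small and gives the wrong pattern. Report the fate of the original foci, and if your colleague wants a direct demonstration, image a previously unexposed LB field at two hours. I expect it to look the same.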